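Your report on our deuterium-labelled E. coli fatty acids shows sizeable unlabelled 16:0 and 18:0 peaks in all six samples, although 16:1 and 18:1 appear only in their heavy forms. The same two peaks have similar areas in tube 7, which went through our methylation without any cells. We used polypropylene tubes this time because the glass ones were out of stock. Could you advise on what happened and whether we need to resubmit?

The unlabelled 16:0 and 18:0 are almost certainly contamination, most likely from the polypropylene tubes. Palmitate and stearate are common in plastic additives and leach out during methylation. Their similar areas in tube 7 show that they did not come from your cells, and the exclusively heavy 16:1 and 18:1 indicate that labelling worked.

You need not resubmit if you want to confirm labelling or compare the deuterated fatty acids, which can be integrated separately using their own ions. Please do resubmit if you need an accurate unlabelled fraction for 16:0 or 18:0, because subtracting a single, sizeable blank gives only an estimate.

For any repeat, we suggest the following:

1. Use solvent-rinsed glass tubes with PTFE-lined caps, and glass pipettes. Used tubes are fine if washed and baked at 450 °C for four hours without their caps.
2. First send cell-free blanks prepared in glass and polypropylene with the same reagents. A much cleaner glass blank confirms the tubes as the source.
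3. If both are contaminated, ask us for a solvent injection to exclude our system, then replace your solvents and methylation reagent.
4. Start from spare pellets or fresh cultures, since the existing extracts are already contaminated, and include three blanks. Small traces of both peaks are normal even with glass.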